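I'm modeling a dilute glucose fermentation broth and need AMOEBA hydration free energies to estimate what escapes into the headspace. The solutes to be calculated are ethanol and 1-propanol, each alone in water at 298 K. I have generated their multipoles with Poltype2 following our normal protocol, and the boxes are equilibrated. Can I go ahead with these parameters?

Yes, go ahead with the usual hydroxyl oxygen quadrupole scaling of 0.7, or 0.6 if your protocol specifies it. That reduction causes trouble when the solute is glucose, where five weakened hydroxyls leave hydration about 4–6 kcal/mol less favorable than the usual, uncertain reference, so dilute glucose calls for full quadrupoles. Your solutes are small alcohols, the very class the correction was tuned for. Compute the switching-off free energies, take vacuum electrostatics minus aqueous electrostatics minus aqueous van der Waals, and report the mean and spread of three replicates.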